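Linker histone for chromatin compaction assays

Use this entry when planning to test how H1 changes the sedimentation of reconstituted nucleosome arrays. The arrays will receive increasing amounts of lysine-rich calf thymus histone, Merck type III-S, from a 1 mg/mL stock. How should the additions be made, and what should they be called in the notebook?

1. Read the type on the bottle, because it determines the name. Misidentification arises with arginine-rich VIII-S, often called H3 although tryptic LC-MS/MS finds predominantly H4 and H2 variants. Ours is III-S, which the same analysis shows to be mostly H1.
2. Titrate the stock at constant salt, including a buffer-only sample, because salt also affects compaction.
3. Note the lot and mass added so that others can repeat the series.
4. Keep the customary name, since it fits the contents. Write "histone H1 fraction (type III-S)" and run the assay as planned.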